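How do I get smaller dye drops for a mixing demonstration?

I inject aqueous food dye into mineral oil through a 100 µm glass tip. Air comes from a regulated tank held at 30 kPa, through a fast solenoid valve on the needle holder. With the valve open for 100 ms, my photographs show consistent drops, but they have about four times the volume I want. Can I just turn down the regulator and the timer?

Best answer: Yes, you can reduce both.

Turning down the pressure can backfire when each pulse starts a small pump motor from rest. The pump has to spin up and pressurize the tubing before liquid can leave, so a weak drive needs long pulses to fire reliably and its smallest dependable drop is larger. Your tank is already at pressure, and the valve sits at the needle, so you have no such wait.

For pulses as long as yours, volume should be roughly proportional to open time multiplied by the pressure in excess of the capillary threshold. That threshold is 2γ/R, with γ the interfacial tension and R the meniscus radius, and it is only around 2 kPa for your tip.

Try 16 kPa and 50 ms, which roughly halves each factor. Photograph several drops beside a scale, convert each diameter d to volume with V = πd³/6, and trim the timer until the mean is on target. Then confirm the setting with a fresh set of drops.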